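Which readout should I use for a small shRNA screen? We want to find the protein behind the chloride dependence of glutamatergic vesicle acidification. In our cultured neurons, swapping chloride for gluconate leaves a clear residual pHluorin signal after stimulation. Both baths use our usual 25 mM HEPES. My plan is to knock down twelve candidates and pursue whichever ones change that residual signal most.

Such traces arise as vesicles enclose bath fluid and pump protons into it. When chloride is low, pumping apparently stalls early, letting the enclosed buffer decide the final pH. Your screen could therefore rank genes on a buffer-dependent feature, despite uniform HEPES. Before screening, try chloride, gluconate and methanesulfonate, each in 5 and 25 mM HEPES, because this behaviour is not widely tested. If the residual disappears with less HEPES or methanesulfonate, score the slowing that persists instead. Measure it by quenching surface fluorescence at pH 5.25 immediately after stimulation and fitting the remaining decay.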